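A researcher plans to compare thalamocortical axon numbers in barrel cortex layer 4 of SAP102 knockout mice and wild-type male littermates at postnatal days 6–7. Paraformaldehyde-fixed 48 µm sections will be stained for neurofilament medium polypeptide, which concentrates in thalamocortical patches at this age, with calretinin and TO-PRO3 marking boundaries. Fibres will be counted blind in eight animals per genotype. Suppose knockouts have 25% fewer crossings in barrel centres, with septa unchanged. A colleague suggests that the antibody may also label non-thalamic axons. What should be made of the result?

Neurofilament medium polypeptide is not exclusive to thalamic axons, but what matters is which fibres dominate the count. At days 6–7, staining concentrates in thalamocortical patches, while intracortical axons are still immature and contribute little. To explain a 25% fall, other axons would have to supply at least a quarter of barrel-centre crossings and vanish entirely. Such a loss should also affect the septa, which are unchanged. Any background shared by both genotypes would only dilute the percentage difference.

Provided the difference holds with animals as the statistical unit, the blind counts support the conclusion that SAP102 knockouts have roughly a quarter fewer thalamocortical fibres in layer 4 barrel centres.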